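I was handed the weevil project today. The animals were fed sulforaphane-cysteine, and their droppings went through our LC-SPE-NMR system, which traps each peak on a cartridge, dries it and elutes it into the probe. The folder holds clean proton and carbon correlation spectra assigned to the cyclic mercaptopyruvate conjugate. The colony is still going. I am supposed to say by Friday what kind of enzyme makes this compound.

I should get LC-MS of fresh, untrapped extract before naming any enzyme. Cartridge handling can turn a 4-amino analogue into this hydroxy compound spontaneously, so even perfect spectra cannot establish transamination. I'll search for [M−H]⁻ 295.025, eluting ahead of 296.009, and then feed the [¹³C₃,¹⁵N]cysteine conjugate. A four-dalton gain in the earlier peak would mean the cysteine nitrogen stayed, favoring amino group oxidation. I'd choose aminotransferases if fresh samples and brief incubations lack that peak and turnover needs a keto acid. The precedent is only sulforaphane in one beetle species, so I'll compare before and after trapping myself.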